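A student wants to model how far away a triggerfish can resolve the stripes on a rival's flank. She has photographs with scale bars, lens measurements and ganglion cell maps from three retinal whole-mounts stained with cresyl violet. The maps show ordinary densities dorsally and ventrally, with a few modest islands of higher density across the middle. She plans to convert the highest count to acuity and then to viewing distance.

The viewing distance depends on the peak count, so go back to the slides first. Thick vitreous can cling most firmly along the horizontal meridian, keeping stain from the densest cells. A continuous streak then looks like islands, and its peak may be two to three times too low. Ordinary peripheral counts cannot rule this out.

Compare the islands and gaps with the periphery. Dark, widely spaced cells indicate real low density, whereas faint areas are missing data. If these overlap the likely streak, prepare another retina, clearing the vitreous thoroughly without scraping the cell layer. Accept separate islands only if they recur in clean, evenly stained retinas.

Once staining is even, take the peak density D in cells/mm². Calculate focal length f as 2.55 times the lens radius in millimetres, a = arctan(1/f) in degrees, and acuity as √D/(2a) cycles/degree. Stripes with period p are resolvable out to about 57.3 × p × acuity, in the units of p. A threefold undercount shortens that distance by about 40%. Even a sound anatomical estimate usually exceeds behavioural performance.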